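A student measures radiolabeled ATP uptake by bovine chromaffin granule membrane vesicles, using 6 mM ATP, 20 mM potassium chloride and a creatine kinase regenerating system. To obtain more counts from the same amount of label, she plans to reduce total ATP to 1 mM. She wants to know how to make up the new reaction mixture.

The chloride optimum rises with ATP, so her old buffer becomes inhibitory when ATP falls. At 1 mM ATP, she should titrate chloride from 0 to 100 mM, balance salts with acetate, subtract matched bafilomycin blanks and choose the peak. It should lie near 5 mM, although each preparation needs checking. Every later ATP change requires retuning.

Above 50 mM chloride, uptake nearly vanishes while most membrane potential remains, so lost driving force does not explain the collapse. She should also omit sulfate, phosphate and phosphoenolpyruvate, since each inhibits uptake.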